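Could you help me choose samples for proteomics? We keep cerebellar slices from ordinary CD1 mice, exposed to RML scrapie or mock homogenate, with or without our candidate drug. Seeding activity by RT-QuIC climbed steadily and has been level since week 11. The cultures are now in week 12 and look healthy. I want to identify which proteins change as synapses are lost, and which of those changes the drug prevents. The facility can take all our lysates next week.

Move the booking, because next week's lysates would probably precede measurable synapse loss. Wild-type slices can follow roughly the live mouse's timetable: prion load levels off around week 11, but neuronal and synaptic loss becomes detectable only around week 20. Good cultures survive 24 weeks, so collect on days 140 and 168, making the latter your main comparison. Stain sister slices for Rbfox3 and Syn1, and submit lysates once untreated infected slices show loss against age-matched mocks. This timing rests on limited evidence, so stain a few spare slices earlier too.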